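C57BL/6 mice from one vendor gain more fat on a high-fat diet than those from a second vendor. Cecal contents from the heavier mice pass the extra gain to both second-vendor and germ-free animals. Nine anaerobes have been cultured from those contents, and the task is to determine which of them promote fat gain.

Suppose fat gain equals B + E × D × P, where B is background gain, E is the microbial effect, and D and P are 1 when a driver and its partners, respectively, are established, and 0 otherwise.

Cecal contents supply both D and P. Their success therefore says nothing about the recipient's own P. An isolate supplies only D, so it yields just B in germ-free mice and in second-vendor mice lacking the partners.

We need recipients with D = 0 and P = 1. The heavier colony has P, so treat those mice with an antibiotic that abolishes the extra gain. Verify by sequencing that candidates fall while other residents remain, and confirm that suppression outlasts the feeding period. Withdraw the drug, gavage each isolate into its own group for eight days, and start the diet.

Saline-dosed controls from that colony supply the remaining terms: antibiotic-only mice estimate B, and untreated mice estimate B + E. The fraction restored is thus (isolate − antibiotic-only) / (untreated − antibiotic-only). This model is simplified, and poor engraftment also gives zero, so check feces for each isolate.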